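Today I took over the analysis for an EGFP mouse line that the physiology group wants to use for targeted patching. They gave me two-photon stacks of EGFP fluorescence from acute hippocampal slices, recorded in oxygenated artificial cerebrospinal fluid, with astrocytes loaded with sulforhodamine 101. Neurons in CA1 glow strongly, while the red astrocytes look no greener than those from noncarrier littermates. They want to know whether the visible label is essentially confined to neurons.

Is there a reason to distrust those dark astrocytes? There would be if I were looking at antibody staining after aldehyde fixation. That preparation can hide astrocytic GFP while neurons still look excellent, and I would want heated sections beside unheated ones before believing a negative.

But these slices were alive, and the green light came from EGFP itself. Nothing was fixed, and no antibody had to reach an epitope. Heat retrieval has no role here, so I can analyze the stacks as they are.

I will outline astrocyte cell bodies in the red channel, avoiding places where green dendrites cross them, and measure their green intensity. My cutoff will come from noncarrier slices recorded at matching depth, laser power and gain. For each mouse, I will divide the astrocytes above that cutoff by all the astrocytes outlined. If that fraction is near zero, I will tell the group that detectable fluorescence in CA1 is present in neurons and essentially absent from the dye-labeled astrocytes.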